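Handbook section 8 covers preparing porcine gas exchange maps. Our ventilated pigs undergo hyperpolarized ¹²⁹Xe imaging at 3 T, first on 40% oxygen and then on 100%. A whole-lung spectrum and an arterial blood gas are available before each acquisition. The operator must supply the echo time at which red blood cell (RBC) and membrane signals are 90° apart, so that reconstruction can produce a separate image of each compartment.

1. Predict the RBC position as 208.8 − 0.01 × (PaO₂ − 180) ppm for arterial oxygen pressures of 180–390 mmHg. Unlike the human peak, it falls with oxygenation, apparently even after hemoglobin saturates.
2. Measure the RBC-membrane separation at each oxygen level, because that prediction is provisional. The membrane stays near 197 ppm, so expect narrowing from roughly 12 to 10 ppm.
3. Start from echo time = 1/(4 × separation in Hz), then confirm the phase spectroscopically. Reusing the earlier timing would mix the compartments.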